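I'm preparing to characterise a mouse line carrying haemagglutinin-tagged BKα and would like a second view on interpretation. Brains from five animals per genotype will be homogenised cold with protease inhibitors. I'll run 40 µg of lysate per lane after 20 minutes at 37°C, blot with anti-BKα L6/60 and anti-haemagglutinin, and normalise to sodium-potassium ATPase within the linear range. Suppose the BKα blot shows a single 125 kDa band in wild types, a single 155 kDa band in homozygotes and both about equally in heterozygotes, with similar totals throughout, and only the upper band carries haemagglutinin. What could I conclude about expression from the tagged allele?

Your genotypes provide a useful check on the antibodies. L6/60 could in principle recognise an unrelated 125 kDa protein, but that band would persist in homozygotes, and it disappears. An anti-mouse secondary could detect incompletely reduced endogenous IgG near 150 kDa, but that would also appear in wild types.

The handling would have to favour one form to mislead you. Cold homogenisation with inhibitors limits proteolysis, and 37°C in sample buffer avoids the aggregation that boiling causes in membrane proteins. Warming could let a surviving protease clip the tag, but appreciable clipping should leave smaller bands in homozygotes. Poorer transfer or antibody binding of the larger protein would weaken the upper band, yet the two match within heterozygote lanes. That comparison is also independent of your ATPase normalisation.

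You can conclude that the tagged allele produces full-length, haemagglutinin-bearing BKα at roughly wild-type steady-state levels in whole brain, with no detectable untagged product. The 30 kDa shift should match your complete insert, since haemagglutinin alone adds only about 1 kDa. Surface delivery, regional distribution and gating would need their own measurements.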